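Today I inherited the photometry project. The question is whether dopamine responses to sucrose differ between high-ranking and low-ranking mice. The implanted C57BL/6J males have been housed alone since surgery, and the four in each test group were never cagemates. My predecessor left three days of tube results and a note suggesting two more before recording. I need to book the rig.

I'll book it two weeks out. With tube contact alone, these strangers will probably still be reshuffling on day five, and I'd be relating dopamine to noise. They need territorial encounters first, so each will intrude on every groupmate's cage for 30 to 60 minutes. I'll score each male's fraction of the pair's defensive time, since higher fractions predict lower rank, unlike attacks or matched weights. At least seven tube days follow. Other labs' experience is mixed, so I'll check for four identical successive rankings before recording.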